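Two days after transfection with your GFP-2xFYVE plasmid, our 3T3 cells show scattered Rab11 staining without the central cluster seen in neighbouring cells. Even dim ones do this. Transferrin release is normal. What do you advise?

This is very probably the probe, so avoid using these cells to judge Rab11 organisation. GFP-2xFYVE sequesters the PI3P that early endosomes need to supply the central Rab11 compartment, which then disperses much as it does with a VPS34 inhibitor. Dim cells can be affected too. Normal transferrin release doesn't show that the compartment is intact, because transferrin can leave at the usual rate, apparently straight from early endosomes. Untransfected cells can also mask a defect in bulk assays.

1. Compare the probe with GFP alone and the non-binding double C215S mutant at matched brightness. Scattering only with the intact probe implicates lipid binding. If all three do it, suspect transfection stress, and reduce the DNA and reagent or change delivery method.
2. Try a quarter of the plasmid, made up with empty vector, and fix at 8, 16 and 48 hours. There may be no safe window, so use one only if clustering matches the controls.
3. Stain for pericentrin and tubulin. A disrupted microtubule array would suggest a broader problem with cell organisation or health.

Score Rab11 clustering blind in confocal stacks, since the cluster can lie beneath the nucleus. Measure transferrin release specifically in GFP-positive cells, and image a 45 minute load. Expect it in enlarged, probe-positive endosomes largely separate from Rab11.

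For live imaging, brief, inducible expression may help but needs the same checks. Switching to p40phox PX is unlikely to help, as it also sequesters PI3P. For fixed samples, stain untransfected cells with a recombinant PI3P probe, or use EEA1 antibody if you only need to mark early endosomes.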